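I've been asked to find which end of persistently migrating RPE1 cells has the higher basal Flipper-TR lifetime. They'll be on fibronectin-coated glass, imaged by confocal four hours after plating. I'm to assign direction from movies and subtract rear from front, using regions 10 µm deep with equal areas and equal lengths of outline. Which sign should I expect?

These regions reach a boundary where a second surface comes into view, and anything I can't resolve from my target will be booked as part of it. I'm reminded of loose carotenoid, which passes for a change in a photosystem's own pigments when two preparations carry unequal amounts.

Here, free upper membrane reads about 0.25 ns above adhered membrane, probably explaining the high rim in the outer 1–2 µm. It would inflate an edge-minus-interior value, where only one term contains it.

But the rim occurs at retracting edges too, and my regions contain equal shares of it. It will raise both means and approximately cancel. What remains is the decline stretching 10 µm or more behind the protruding edge, which the rear lacks. I expect front minus rear to be positive, and I'll run the subtraction as specified.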